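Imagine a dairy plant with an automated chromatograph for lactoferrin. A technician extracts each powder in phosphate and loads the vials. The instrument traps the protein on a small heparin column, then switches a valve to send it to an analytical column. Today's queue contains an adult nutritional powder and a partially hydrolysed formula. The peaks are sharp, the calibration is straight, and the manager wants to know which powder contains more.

Each of those peaks comes from protein that has cleared two hurdles: it left the food, and it stuck to heparin. Food components can obstruct the first, and metals such as calcium can obstruct the second. Clean standards face neither interference, so unequal losses could reverse our ranking.

We therefore begin by spiking each powder across its expected range. Homogenise spiked and unspiked portions in warm 0.2 M phosphate at pH 8, check the pH, centrifuge, re-extract the residue and pool. Load the trap, wash it and elute with buffer containing 1 M NaCl. Separate on wide-pore C4 using water and acetonitrile, each with 0.1% trifluoroacetic acid, and read at 280 nm. Require r² of at least 0.995 for standards of 10–250 µg/mL.

Convert the peak to micrograms eluted, multiply by total extract volume over loaded volume, and divide by ten times the sample mass in grams. That gives mg/100 g. Now subtract the unspiked result from the spiked one, divide by the addition and multiply by 100. This recovery decides what happens next.

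Often it reaches 90%, and we keep plain phosphate. With partially hydrolysed formula, however, laboratories disagree widely, and the explanation remains untested. You might lose very little, or about half.

When recovery is poor, prepare fresh phosphate with four additions. Urea at 2 M loosens matrix interactions while sparing heparin binding. NaCl at 80 mM suppresses nonspecific attraction, 4 mM EDTA ties up metals, and 0.16% Tween 20 probably reduces hydrophobic association. They do most as a team. Finish by adjusting to pH 6.0, since their performance slips towards pH 8. Below 100 mg/100 g, consider extracting two or three times.

This remedy reflects one laboratory's experience, so confirm that standards bind to your trap in it and rerun the spikes. Then compare the powders, remembering that protein denatured during manufacture may still go uncounted.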